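A band of free GFP on a blot shows that a tagged piece of endoplasmic reticulum has been delivered for digestion. DTT promotes delivery but probably impedes digestion, so the band understates its effect.

Calcein, used to assess drug pumps, glows only after enzymes activate it. Microbial colonization possibly increases those enzymes in gut organoids, making the pumps look idle. Each assay borrows a cellular activity that the treatment may change.

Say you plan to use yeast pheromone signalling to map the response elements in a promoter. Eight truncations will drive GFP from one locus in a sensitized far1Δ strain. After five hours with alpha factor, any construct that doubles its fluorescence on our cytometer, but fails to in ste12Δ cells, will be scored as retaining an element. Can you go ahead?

Your assay borrows protein production and accumulation, as those borrow digestion and dye activation, and pheromone is known to push the yield up. Sensitized cells can gain three- to fourfold in reporter regardless of promoter, with or without arrest. The gain tracks dose and requires Ste12, so a truncation missing every response element could still score positive.

Please add two constitutive promoter fusions at that locus and a reporter-free strain, all treated in parallel. Remove autofluorescence, normalize to side scatter, and make sure the constitutive fold changes are close to one. Apply your doubling criterion to the normalized values, then verify the decisive truncations by mRNA.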